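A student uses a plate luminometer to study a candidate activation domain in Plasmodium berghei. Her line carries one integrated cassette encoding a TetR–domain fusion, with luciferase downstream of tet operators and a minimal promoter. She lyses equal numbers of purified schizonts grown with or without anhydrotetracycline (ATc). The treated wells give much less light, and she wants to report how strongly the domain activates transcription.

Question 1. Why might reporting the drop in light as domain activity overstate it?

The drop includes any luciferase driven by TetR itself, which can activate tet-operator reporters in P. berghei. ATc removes the entire fusion from DNA, so even an inactive domain could appear strong. Reading luminescence instead of fluorescence does not separate the two contributions.

Question 2. What should she measure and calculate?

She needs a single-copy TetR-only line with the same integration site, promoters and luciferase, and comparable TetR protein levels. The baseline's size with her reporter is unknown until she measures it. She should read equal numbers of untreated schizonts from both lines and wild type, then calculate (fusion − wild type) / (TetR-only − wild type). With a denominator near zero, she should use fusion minus TetR-only.

Question 3. What may she then conclude?

The domain is active if the fusion gives significantly more light than TetR-only across independent parasite preparations. Similar output means no detectable contribution, however complete the repression. The ATc response is reported separately as switch performance.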